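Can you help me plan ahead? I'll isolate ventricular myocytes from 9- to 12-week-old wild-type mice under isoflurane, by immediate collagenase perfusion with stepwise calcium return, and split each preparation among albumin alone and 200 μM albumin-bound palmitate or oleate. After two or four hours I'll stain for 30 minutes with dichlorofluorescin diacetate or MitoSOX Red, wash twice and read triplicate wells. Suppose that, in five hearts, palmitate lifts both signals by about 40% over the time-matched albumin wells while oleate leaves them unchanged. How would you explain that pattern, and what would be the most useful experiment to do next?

The likeliest explanation is that palmitate specifically raises oxidant production, with mitochondria contributing. I would next repeat the comparison with and without etomoxir, at a low micromolar dose, to ask whether palmitate must enter mitochondria to do it.

Dichlorofluorescein reports general oxidant activity, while MitoSOX points to mitochondrial superoxide. Oleate is readily stored as triglyceride, whereas palmitate is stored less efficiently and more readily forms ceramide and diacylglycerol, which can disturb mitochondria and activate protein kinase C and NOX2.

Isolation does stress myocytes, but could that create this pattern? Every treatment comes from the same preparation and is compared with time-matched wells, so that stress is shared. Oleate-treated cells went through identical handling without responding, and the result spans five hearts. The rise is attributable to palmitate.

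Include etomoxir in the albumin wells too, and read both dyes. If blocking carnitine palmitoyltransferase 1 removes the rise, mitochondrial uptake and oxidation are implicated. If the rise persists or grows, pursue lipid signalling and NOX2.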